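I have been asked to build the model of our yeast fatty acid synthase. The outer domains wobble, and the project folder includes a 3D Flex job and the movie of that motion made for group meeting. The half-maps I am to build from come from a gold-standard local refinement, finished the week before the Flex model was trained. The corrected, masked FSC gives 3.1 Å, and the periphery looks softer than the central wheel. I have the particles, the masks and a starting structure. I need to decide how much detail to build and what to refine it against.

The Flex job makes me stop and ask where my half-maps came from. In a flexible reconstruction, both halves pass through one learned deformation model, which may put the same noise into each. If that noise sits mostly in the solvent, a tight mask hides it, and it shows only as a high-frequency bump or plateau in the unmasked FSC. With such a curve, I would keep the flexible map for coarse fitting of moving parts and refine against a conventional one.

But my half-maps were finished before the deformation model existed, so it cannot have touched them. They are already the conventional reconstruction. I can take the 3.1 Å in the usual way, and I need no extra control or precautionary filtering.

The job is therefore the ordinary one.

1. I will calculate local resolution from the unfiltered half-maps, since one global number will not describe both the wheel and the periphery.

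2. I will sharpen the map and make a locally filtered copy for viewing the weaker domains.

3. I will dock the starting structure, fit each domain as a rigid body and correct the chain by hand. Side chains go in wherever the density supports them.

4. I will run real-space refinement against the local-refinement map with geometry and secondary-structure restraints, adding reference restraints where the density is soft.

5. I will check clashes, backbone geometry and per-residue fit, and then calculate the model-map FSC.

6. I will prepare the half-maps, mask and standard FSC curves for deposition.

The movie can accompany the paper as an illustration of the motion, with a sentence in the methods explaining that the coordinates came from the local refinement. I can start docking today.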